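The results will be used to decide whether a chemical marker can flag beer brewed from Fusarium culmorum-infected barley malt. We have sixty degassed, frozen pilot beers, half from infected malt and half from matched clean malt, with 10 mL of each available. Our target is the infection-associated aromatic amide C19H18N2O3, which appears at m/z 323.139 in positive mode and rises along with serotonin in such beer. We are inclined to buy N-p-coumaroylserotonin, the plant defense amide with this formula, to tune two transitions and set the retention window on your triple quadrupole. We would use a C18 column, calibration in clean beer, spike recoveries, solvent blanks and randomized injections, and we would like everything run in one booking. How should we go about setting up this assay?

Buying N-p-coumaroylserotonin would give us something to tune on, but it would also decide which molecule the instrument can see. So far we have a formula and a correlation with serotonin. Infection stimulates tryptophan metabolism broadly, so many indole amides could rise together without containing serotonin. Barley also makes cinnamoyl amides of oxidized tryptamines, and moving one oxygen from the coumaroyl ring to the amine half leaves the formula unchanged.

That difference would matter greatly here. Coumaroylserotonin should give an acyl fragment at m/z 147 and serotonin-derived ions at 177 and 160. A cinnamoyl isomer would instead give 131 and 103, and would probably elute at another time. Our transitions and narrow window could then miss the real marker in all sixty beers. Calibration and spike recoveries would still look excellent, because they test only the purchased compound, and we might wrongly abandon a useful marker.

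The beer matrix can suppress ionization, but calibration in clean beer and spike recoveries address that adequately. The C18 column can retain aromatic amides between injections, although blanks will reveal carryover and randomization will keep it from tracking infection. Freezing can throw a haze that binds phenolics, but both groups were handled alike, so it is unlikely to create or erase a strong contrast. Identity remains the real risk, and an isomer is plausible enough that we should not stake the booking on the name.

We should therefore begin the booking with product-ion scans of m/z 323.1 across the whole gradient, comparing pooled infected beer, pooled clean beer and the standard. Pooling 100 microliters from each sample costs very little. We then set both transitions and the window from the infection-associated peak itself. If its spectrum matches and it coelutes with added standard, we calibrate as proposed. Otherwise, we run the sixty beers on that peak's own transitions and report relative areas for an unidentified isomer, which still tests whether it flags infected malt.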